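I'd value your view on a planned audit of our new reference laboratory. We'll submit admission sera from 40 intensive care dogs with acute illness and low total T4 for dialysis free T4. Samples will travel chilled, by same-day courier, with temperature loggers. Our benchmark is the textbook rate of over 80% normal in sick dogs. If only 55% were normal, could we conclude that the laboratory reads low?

Warming in transit is the obvious suspect, but chilled, logged delivery deals with it. Consider instead whether your sample resembles the population behind the benchmark. Anyone assessed only on difficult cases can look poor against a standard set on a mixture. The textbook mixture contains dogs with normal total T4, whose free T4 is hardly ever low. You're sending none of those, so you could reject a competent laboratory.

A result of 55% wouldn't demonstrate bias. For euthyroid dogs that are ill and have low total T4, the working range is 41% to 97% normal. Some laboratories do exceed 80%, and others fall far below it. Measurement conditions can alter the proportion greatly, but the cause of the disagreement isn't known.

Check where this laboratory stands by requesting its figures for that subgroup at similar illness severity, along with its kit and reference interval. Compare your proportion with those, using an exact binomial interval. Nor should you assume that the low dogs are hypothyroid. Retest them after recovery, two to four weeks after discharge, and base the audit on dogs confirmed to be euthyroid.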